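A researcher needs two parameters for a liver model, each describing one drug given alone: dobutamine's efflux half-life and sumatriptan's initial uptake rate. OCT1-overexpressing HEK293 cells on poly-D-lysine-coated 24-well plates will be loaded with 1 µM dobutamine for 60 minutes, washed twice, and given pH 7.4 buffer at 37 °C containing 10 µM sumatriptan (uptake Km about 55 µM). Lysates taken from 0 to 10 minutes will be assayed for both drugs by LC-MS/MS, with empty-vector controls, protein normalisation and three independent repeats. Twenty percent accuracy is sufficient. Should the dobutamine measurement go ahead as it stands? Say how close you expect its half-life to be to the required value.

The required half-life belongs to dobutamine alone, so the question is whether sumatriptan changes its exit. Outside the cells, 10 µM against a Km of 55 µM gives about 15 percent occupancy. That could modestly alter transporter cycling, but by itself looks tolerable.

Recapture of released dobutamine is smaller still. A well holds roughly one microlitre of cells beneath several hundred microlitres of buffer, so escaping drug is greatly diluted and blocking its return changes little. Dobutamine's catechol can oxidise or be methylated, but oxidation in buffer matters little to a ten-minute lysate measurement, and the empty-vector cells give some indication of losses unrelated to OCT1.

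The small cell volume has another consequence, however. Suppose overexpression gives a sumatriptan uptake clearance of 10 to 30 µL per minute per milligram of protein, with about 5 µL of cell water per milligram. Intracellular concentration would initially rise by 20 to 60 µM each minute. Since membrane potential supports roughly tenfold accumulation of a cation, it could reach 100 µM or more within the sampling window. Sumatriptan would then sit at or above its measured Km on the very side where dobutamine must bind to leave.

If inward-facing affinity resembles outward-facing affinity, competition could slow OCT1-mediated efflux two- to threefold. Weaker internal binding, sequestration, passive escape or saturation by dobutamine would lessen that, and exchange could even accelerate efflux. None of these is known well enough to correct for. Empty-vector cells would not expose the interference because they accumulate little sumatriptan, and repeats would simply reproduce it.

The measurement should therefore not go ahead as written. My best estimate is a half-life around one and a half to two times too long, with low confidence in the size but a substantial risk of missing the 20 percent tolerance. Measure dobutamine efflux into sumatriptan-free buffer, and take sumatriptan's initial uptake from separate wells that were never loaded with dobutamine.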